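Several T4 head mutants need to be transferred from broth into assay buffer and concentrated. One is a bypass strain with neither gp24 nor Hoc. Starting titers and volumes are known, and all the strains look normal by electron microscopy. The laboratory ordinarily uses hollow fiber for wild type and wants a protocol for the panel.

Titers come from plaques, so they count only particles that remain infectious.

1. Why might one protocol fail? The double mutant can lose infectivity under pumped flow, despite its normal appearance and Hoc's usually minor role in stability.
2. What should that strain receive? Use gravity size exclusion in assay buffer, collecting the void-volume peak.
3. What would justify filtration? Evidence is limited, so require repeated pilots beside wild type that deliver enough phage. Compare titer × volume before and after, since an unchanged titer after tenfold concentration means 90% was lost.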